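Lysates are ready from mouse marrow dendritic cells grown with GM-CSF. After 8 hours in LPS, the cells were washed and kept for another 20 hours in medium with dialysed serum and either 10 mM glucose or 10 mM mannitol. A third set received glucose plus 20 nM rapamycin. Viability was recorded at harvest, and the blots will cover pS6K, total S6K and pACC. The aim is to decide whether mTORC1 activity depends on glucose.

Start with the chain that produces the signal. Removing glucose reduces ATP supply, energy stress activates AMPK, and AMPK inhibits mTORC1, so less S6K is phosphorylated. Comparing cultures with and without glucose reveals this response unless the replacement medium restores the energy supply.

That exception arises with galactose. Activated dendritic cells given galactose stop producing nitric oxide and respire enough to leave AMPK off, which conceals the mTORC1 response. Here the replacement is mannitol, which these cells do not use as fuel. It only balances osmolarity, so the deprived cultures really are deprived and the ordinary comparison is valid.

Proceed by calculating R = pS6K / total S6K for each lane, using background-subtracted, unsaturated bands. Within each culture, divide R in mannitol by R in glucose. A value consistently below one indicates that mTORC1 activity depends on glucose, and the corresponding value for rapamycin shows what shutdown looks like. Check that pACC rises and that the recorded viability is comparable between conditions. No extra arm is needed, and the conclusion applies to signalling about a day after activation.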